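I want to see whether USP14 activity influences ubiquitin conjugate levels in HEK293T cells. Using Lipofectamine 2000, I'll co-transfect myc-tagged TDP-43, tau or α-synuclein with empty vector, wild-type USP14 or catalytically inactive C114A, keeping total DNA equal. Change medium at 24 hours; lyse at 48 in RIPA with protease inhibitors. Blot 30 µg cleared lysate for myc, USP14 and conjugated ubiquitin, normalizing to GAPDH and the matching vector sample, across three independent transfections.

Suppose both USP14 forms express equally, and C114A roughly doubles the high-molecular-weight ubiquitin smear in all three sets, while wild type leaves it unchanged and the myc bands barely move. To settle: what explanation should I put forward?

The useful clue is that the two forms behave differently at equal expression. USP14 docks on the proteasome and removes ubiquitin from arriving substrates. Excess C114A can displace the endogenous enzyme and still bind ubiquitin, but it cannot cleave it, so conjugates should linger. Extra wild type need not do anything if the endogenous activity is already sufficient.

I did consider whether the effect needs the burden of an overexpressed, aggregation-prone protein. Each matching vector sample carries that same burden, so it cannot produce the doubling by itself. It would have to sensitize cells to C114A, and do so about equally for three proteins with quite different aggregation and clearance behaviour. Wild-type tau and α-synuclein generally stay largely soluble over 48 hours in these cells, and the steady myc bands give no hint of a backlog. I think this is unlikely to drive the result, and a set without any myc construct would confirm that easily.

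The other consideration is that an inactive enzyme sitting on the proteasome differs from an absent one. Ubiquitin-bound USP14 also regulates the proteasome noncatalytically, and the mutant may hold and shield chains. That could contribute appreciably, but it refines the mechanism without undoing your comparison. It means you shouldn't assume that knockdown or an inhibitor would give the same doubling.

I would put forward a dominant-negative effect: C114A competes with endogenous USP14 at the proteasome and impairs the deubiquitination and processing of conjugates, which accumulate as the smear. The unchanged wild-type lanes show that this depends on losing the catalytic cysteine and suggest that USP14 is not normally limiting. The myc bands fit too, since the smear represents many cellular proteins, and nothing here suggests that USP14 controls the soluble steady-state levels of TDP-43, tau or α-synuclein under these conditions.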